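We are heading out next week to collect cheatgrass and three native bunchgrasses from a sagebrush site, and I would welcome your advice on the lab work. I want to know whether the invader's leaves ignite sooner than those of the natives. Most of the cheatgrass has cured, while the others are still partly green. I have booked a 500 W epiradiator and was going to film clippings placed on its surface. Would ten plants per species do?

Settle the heating before the sample size. On the surface itself, all four grasses could burst into flame on contact, and even a hundred plants would then tell you little.

Build a platform of 2-mm wire mesh roughly 1 cm clear of the disc. Aim for a thermocouple reading of 370–400 °C on the empty platform, with a steady 0.1 m/s vertical airflow. Burn 0.2 g lots of 2-cm clippings, timing placement to flame at 25 frames per second. You can expect waits of about one to four seconds.

Evidence for these settings is sparse, so spend your first session on cured cheatgrass and your greenest native. Lift the platform if the former lights straight away, and drop it if the latter only smoulders. Once both work, secure it and use the variation among plants to decide whether ten is enough.

Finally, test every plant twice, once fresh within 48 hours of sealing and once after at least 48 hours at 70 °C. Otherwise, cheatgrass might come out quickest simply because it dried earlier.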